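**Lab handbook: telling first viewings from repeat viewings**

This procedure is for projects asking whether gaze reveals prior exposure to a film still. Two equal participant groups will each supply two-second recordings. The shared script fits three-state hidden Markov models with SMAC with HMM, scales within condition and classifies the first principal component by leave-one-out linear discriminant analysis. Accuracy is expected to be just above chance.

1. **Refit every model under ten preset seeds.** In this pipeline, seeds move accuracy by a few percentage points and change whether weak classification is significant.
2. **Learn scaling, component and classifier from pooled training data only.** Scaling conditions separately leaks labels.
3. **Test each seed against the same 2,000 participant-level shuffles.** Shuffling one set of fits cannot expose differences between fits.
4. **Report every seed's accuracy, shuffled accuracy and p value.** Choosing the best overstates the evidence. If significance flips, call the result fragile.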